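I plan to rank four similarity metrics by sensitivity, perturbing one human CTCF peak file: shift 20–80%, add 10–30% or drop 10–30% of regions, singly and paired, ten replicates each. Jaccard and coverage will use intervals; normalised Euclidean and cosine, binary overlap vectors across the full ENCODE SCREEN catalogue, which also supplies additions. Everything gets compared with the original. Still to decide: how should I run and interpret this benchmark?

My main concern is that the catalogue helps set your scores. Most SCREEN elements will be zero in both vectors. Cosine ignores these, but Euclidean distance normalised by catalogue size shrinks as they accumulate. As a rough illustration, dropping 30% of 50,000 occupied elements among a million gives a root-mean-square distance of 0.12, or 0.06 among four million, while cosine stays at 0.84. That can reorder your ranking. Normalising to unit length instead makes Euclidean distance merely a transformation of cosine.

The representation also treats perturbations unequally. Catalogue additions are always representable, whereas dropping peaks outside SCREEN changes nothing, and shifts register only when overlaps change. Coverage is directional too: the fraction of the original covered cannot detect additions. These effects are built in, so replicates will reproduce them tightly.

I would run this as a response profile for each perturbation, since a single ranking would largely reflect your definitions. Specify shift distance relative to peak width, report coverage in both directions, and record how many peaks overlap SCREEN. Repeat with a CTCF-focused universe and genomic tiles, keeping the perturbed files fixed, and include additions from outside SCREEN. Check single perturbations against theory: dropping a fraction d should give Jaccard near 1−d and cosine near √(1−d). Then compare how well each metric separates neighbouring perturbation levels relative to replicate spread, claiming only rankings that survive the change of universe.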